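When several things feed one number and we name it after just one, we overestimate that one. Take rehydration, scored as drink minus urine. A rich milk drink may be poorly absorbed, leaving water in the bowel to depart as stool. The score calls that water retained, and may pick the wrong winner.

Or take alginate from kelp. Calcium brings down a solid from a gentle extract, and you can weigh it beautifully. Much of it, though, is other material, including other polysaccharides. You have to measure the constituent sugars to learn your yield.

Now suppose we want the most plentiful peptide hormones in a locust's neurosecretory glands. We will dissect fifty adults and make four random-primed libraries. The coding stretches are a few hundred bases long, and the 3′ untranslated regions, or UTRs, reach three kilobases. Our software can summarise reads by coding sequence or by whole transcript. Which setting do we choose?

The second setting hands us the entire precipitate. Coding reads are our alginate, and UTR reads come down with them. In certain ant genes, UTR coverage dwarfs coding coverage, and a peptide that is barely produced can look like a leader. We don't know why, or whether these locust genes behave so, but if they do, we will chase the wrong hormones.

So choose the coding sequence. Check its boundaries, divide the bases aligned within it by its length, and rank on that depth after normalising the libraries. Then look at where each front-runner's reads lie. With even coverage, the two settings should roughly agree. Where a heap of UTR reads separates them, go with the coding rank.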